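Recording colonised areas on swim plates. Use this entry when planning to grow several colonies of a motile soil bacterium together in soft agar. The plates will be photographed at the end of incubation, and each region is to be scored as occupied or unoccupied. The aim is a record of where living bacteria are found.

Soft agar can look clear while holding millions of viable cells per millilitre. If your organism behaves like four-colony Bradyrhizobium diazoefficiens USDA 110, photographs will miss occupied regions.

1. Sample about 16, 8, 4 and 2 mm from the edge, and every gap, moving inward with fresh tips to limit carryover.
2. Disperse each sample tenfold in sterile water and plate serial dilutions, which reveals invisible live cells.
3. Process uninoculated agar to establish background, and spiked agar to measure recovery.
4. Score a region as unoccupied, to the detection limit, only when it matches background and recovery is good.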